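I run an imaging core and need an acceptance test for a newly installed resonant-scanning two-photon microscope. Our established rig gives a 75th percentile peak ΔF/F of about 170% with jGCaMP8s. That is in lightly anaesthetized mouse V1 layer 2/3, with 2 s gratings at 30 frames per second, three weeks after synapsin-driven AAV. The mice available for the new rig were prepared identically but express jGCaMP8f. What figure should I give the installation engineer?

Give a provisional figure of about 35%. Under these conditions, jGCaMP8s peaks are roughly 1.9 times those of jGCaMP7f, whereas jGCaMP8f peaks are roughly 0.4 times, so calculate 170% × 0.4/1.9.

Both sensors outperform jGCaMP7f for single spikes, but that does not predict grating responses. Scanning at 30 Hz misses the fast sensor's brief peaks, and its signal probably accumulates less. Demanding anything near 170% would fail a working microscope.

Because the ratios are approximate, confirm the target by imaging these mice on your established rig with identical gratings, frame rate and analysis.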